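Yeast's ADH2 promoter, a genetic switch, is strong in cells raised on ethanol. Yet it is weak when minimal-medium cultures reach ethanol by exhausting their glucose, possibly because protein synthesis is then limited. I take from this that the route into a condition shapes what cells do there.

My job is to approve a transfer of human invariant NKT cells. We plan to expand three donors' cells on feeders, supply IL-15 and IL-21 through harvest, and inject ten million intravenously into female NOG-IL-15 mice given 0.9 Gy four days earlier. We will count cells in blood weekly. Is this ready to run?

The destination is standardised, but cells arrive shaped by their last medium. Cytokine culture corresponds to the glucose phase and the mouse to ethanol, though here I fear too much activity. Human NK cells taken straight from such expansion can cause donor-dependent weight loss within 48 hours, probably because they arrive activated. That could cost me one donor's group.

For NK cells, washing and withholding all cytokines for the final two to four days can prevent this without reducing engraftment. Reports are mixed, and for NKT cells it is only a suspicion. So I will first pilot each donor with and without a two-day rest, alongside irradiation-only mice, checking viability, daily weights and blood counts.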